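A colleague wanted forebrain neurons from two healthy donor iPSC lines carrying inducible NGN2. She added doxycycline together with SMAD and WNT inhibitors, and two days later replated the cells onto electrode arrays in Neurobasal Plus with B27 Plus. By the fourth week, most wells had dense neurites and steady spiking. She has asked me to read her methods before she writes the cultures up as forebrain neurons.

Plating directly into Plus is the usual way to encourage firing, but it pushes newly induced neurons toward a posterior identity, even after forebrain patterning. Such neurons still spike, so her recordings cannot settle the matter. She should repeat the run, using standard Neurobasal with B27 without vitamin A for seven days after replating, and Plus only afterward. Inhibitors given alongside doxycycline add little forebrain character, so she should also finish four to six days of BMP, MEK and WNT inhibition before induction, preferably six. Two weeks after replating, she should confirm widespread FOXG1 and TBR1 with low HOXA1.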